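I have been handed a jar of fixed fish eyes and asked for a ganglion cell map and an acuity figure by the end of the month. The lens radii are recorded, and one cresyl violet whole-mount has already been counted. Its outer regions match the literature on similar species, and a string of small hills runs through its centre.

Ordinarily I would take the matching outer counts as validation and use the tallest hill. But those counts come from the easiest places to clean. Thick vitreous can stay stuck along the meridian and keep dye from the densest cells, turning a ridge into hills perhaps half or a third as high. That factor is only an inference, so I need to see the tissue.

My first job is to compare the valleys with the outer retina. Dark, scattered cells would mean real valleys. Ghostly cells would mean missing data, and extra counting would be wasted.

If the middle is faint, I will open another eye, lift off the gel without scraping, recheck the meridian and note remnants. I will dry it ganglion side up overnight in formalin vapour, stain it and look again.

Only an evenly stained retina gets mapped or used for acuity. Until then, I cannot even call the present peak an upper limit. If clean preparations keep showing hills, I will accept hills.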